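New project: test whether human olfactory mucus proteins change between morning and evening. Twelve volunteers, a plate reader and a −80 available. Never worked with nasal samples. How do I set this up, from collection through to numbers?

Collect by small head-down saline lavage. It needs no endoscopy and tends to be richer in olfactory gland secretions per unit protein than a cleft sponge, probably because saline pools deep in the cleft.

Get ethics approval, then sample each volunteer at about 8 am and 8 pm on two separate days, with half starting in the evening so that irritation does not mimic a time effect. Keep sleep schedules steady, allow no food or exercise for an hour beforehand, and postpone for colds.

Have them kneel, forehead on the floor, and instill 1 mL of 37 °C saline into one nostril. After one minute, have them stand and catch the drainage. Working at biosafety level 2, note any blood, snap freeze small aliquots in low-binding tubes and store at −80 °C.

Measure total protein by BCA and one preselected target by ELISA, such as the Bowman's gland protein LCN15, starting near 2.5 µg/mL total protein. Run duplicates, keeping each person's samples on one plate.

Pilot on three people to find dilutions that read linearly. Also collect respiratory mucus with a PVA sponge left in the nostril for ten minutes, spun out in a perforated tube nested inside another (10,000 g, five minutes, 4 °C). LCN15 per unit protein should be many times higher in lavage. If not, check posture. For other targets the better method is uncertain, so also pilot cleft sponges, placed by an ENT collaborator.

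Divide target by total protein to cancel saline dilution. Average each person's log evening-to-morning ratios and run a one-sample t-test on those twelve values. Expect to detect only fairly large changes.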